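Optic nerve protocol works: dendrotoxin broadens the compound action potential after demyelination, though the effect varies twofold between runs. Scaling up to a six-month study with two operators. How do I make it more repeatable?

Standardize the demyelination first, since lesion severity is the likeliest source of that spread.

1. Fix animal age, treatment and recording time point, and quantify myelin loss in every nerve.
2. Hold bath temperature within 0.5 °C, with consistent nerve length, electrode fit and supramaximal stimulation.
3. Buy one toxin lot in small dry vials and dissolve one about every four weeks, since even frozen stock may weaken. That interval is only a precaution, so log stock age and check whether effects decline with it. Freeze single-use aliquots and perfuse with 0.1% BSA to limit adsorption.
4. Require 20 minutes of stable baseline, then use a fixed flow and an exposure long enough to plateau.
5. Normalize width to each nerve's baseline with one blinded analysis script, using the other nerve as a vehicle control if comparably demyelinated.

Before starting, have both operators record paired nerves from four to six animals to separate handling from biological variation. Then balance groups across operators, months and stock age.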